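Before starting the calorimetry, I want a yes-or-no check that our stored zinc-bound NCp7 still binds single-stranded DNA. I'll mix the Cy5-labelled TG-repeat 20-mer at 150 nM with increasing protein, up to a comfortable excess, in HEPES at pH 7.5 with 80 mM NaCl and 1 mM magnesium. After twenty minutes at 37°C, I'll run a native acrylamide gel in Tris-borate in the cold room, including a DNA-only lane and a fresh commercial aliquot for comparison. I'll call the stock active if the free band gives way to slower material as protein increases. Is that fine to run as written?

For this test to work, active NCp7 must bind the oligonucleotide and change its migration. TG repeats are favoured ligands, a 20-mer offers several sites, and 150 nM DNA with excess protein at 80 mM NaCl should give substantial binding. One millimolar magnesium is unlikely to compete strongly, and a terminal Cy5 leaves most of the sequence available.

Loss of zinc during electrophoresis would be a concern with EDTA, but the stated buffer is plain Tris-borate. Dissociation in the gel should be limited by the cold and low ionic strength, and a general failure of the conditions would also show in the commercial aliquot.

NCp7 is small and very basic, so it can neutralise and aggregate nucleic acids at high ratios. The upper titration points may therefore smear or remain near the wells. That would complicate an affinity measurement, but the criterion here accepts slower material without demanding a discrete complex, and the lower points and fresh protein provide a comparison. Basic residues can also bind DNA when the zinc fingers are imperfect, so a shift does not establish that every molecule is folded. The question being asked, however, is only whether the stock still binds.

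Yes, it is fine to run as written. Conversion of free DNA to slower material over a range similar to the fresh aliquot would show with good confidence that binding activity remains.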